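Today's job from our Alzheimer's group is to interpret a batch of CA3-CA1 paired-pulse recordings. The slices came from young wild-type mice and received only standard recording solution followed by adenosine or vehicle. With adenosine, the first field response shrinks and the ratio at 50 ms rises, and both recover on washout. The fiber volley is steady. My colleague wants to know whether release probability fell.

I would hesitate over this ratio if the tissue had been exposed to amyloid β. Oligomers can increase release at low doses and decrease it at higher ones, and an unchanged ratio then settles little. They might hide an increase by desensitizing resting AMPA receptors, though that is unreplicated and labs differ on how desensitization affects the ratio. In that situation I would check with FM1-43 or pHluorin imaging, backed by cyclothiazide in both groups and time-matched controls.

These slices, however, are wild-type and received only adenosine or vehicle. There is no added or overproduced amyloid to create that bias. Adenosine is also a well-established presynaptic inhibitor here, so the ordinary analysis will do.

For each slice, I will divide the mean second slope by the mean first slope during baseline, treatment and washout. Then I will compare the changes with vehicle, accounting for slices that share a mouse. The steady fiber volley argues against losing stimulated axons, and recovery argues against rundown. If the comparison holds, I will report that the results support reduced release probability.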